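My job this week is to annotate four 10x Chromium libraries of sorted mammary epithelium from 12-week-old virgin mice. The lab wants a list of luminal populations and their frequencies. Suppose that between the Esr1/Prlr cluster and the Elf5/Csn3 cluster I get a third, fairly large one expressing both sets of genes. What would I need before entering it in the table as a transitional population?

I would need to test it as suspected doublets. In droplet data from this tissue, some apparent hormone-sensing/alveolar intermediates bear the signs of two cells under one barcode. Sorting won't reassure me, since they appear in sorted preparations too. Neither will size, since the loading rate counts only chance co-encapsulation, and neighbors probably stay attached through dissociation.

So I'll cluster each library alone and ask four questions. Are transcript and gene counts elevated? Does the cluster lack markers of its own, including cycling genes such as Mki67? Do DoubletFinder calls concentrate there, using a workable 20% expected rate, pN = 0.25 and pK chosen per library? Does its mean profile match the average of the two parents' mean normalized profiles? My working criterion is a correlation of at least 0.99, and I'll compare each parent alone too, because relatives correlate highly anyway.

Its own markers or singlet-level counts would keep it in. With four yeses, I'll remove it, list it as putative doublets, and screen the merged libraries again at 10%.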